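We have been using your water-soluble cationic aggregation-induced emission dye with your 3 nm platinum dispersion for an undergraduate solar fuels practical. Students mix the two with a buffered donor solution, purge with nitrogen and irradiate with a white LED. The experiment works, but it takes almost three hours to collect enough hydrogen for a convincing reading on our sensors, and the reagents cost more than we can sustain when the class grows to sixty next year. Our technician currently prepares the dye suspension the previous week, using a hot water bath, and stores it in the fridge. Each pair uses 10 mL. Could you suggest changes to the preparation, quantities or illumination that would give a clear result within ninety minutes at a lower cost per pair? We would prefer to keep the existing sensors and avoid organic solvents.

I'd drop the hot bath first. Heating and slow cooling grow larger crystals, which can be roughly ten times less active. This may vary by dye, so trial these changes against your current preparation:

1. Make the suspension on the day at room temperature. Concentrated donor can dissolve and deactivate the dye, so add sodium iodide last until the glow plateaus. Iodide aggregates it and leaves the platinum working. For 0.1 mM dye in 1 M ascorbic acid at pH 4, try 25 µL of 1 M iodide per mL.
2. Scale down to 3 mL, cutting reagents by 70%.
3. Use a fan-cooled, shielded LED matched to the dye's absorption (often 450 nm), 2 to 3 cm away, with stirring.
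4. Shrink the headspace as far as the sensor allows to concentrate the hydrogen. Purge for ten minutes and check the seals.
5. Make the donor solution fresh, and test half and quarter platinum loadings, keeping the lowest that reads clearly at 60 minutes.

If the signal remains weak, keep 10 mL with the brighter lamp and share between four students.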